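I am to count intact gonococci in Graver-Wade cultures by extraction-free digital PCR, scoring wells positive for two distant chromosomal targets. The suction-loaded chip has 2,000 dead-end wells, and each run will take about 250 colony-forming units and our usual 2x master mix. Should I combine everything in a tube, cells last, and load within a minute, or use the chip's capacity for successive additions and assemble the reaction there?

The obvious worry is two cells sharing a well, but at roughly 0.1 cells per well that is uncommon, and the Poisson correction handles it.

What bothers me more is that the tube puts the things I'm counting into a new liquid before they have been separated. A count by compartments relies on each object arriving whole. If it comes apart on the way, its pieces go to different places, whereas if it comes apart after arrival, they stay together.

Gonococci lyse under alkaline conditions, and that includes PCR reagents. A cell bursting in the tube would shed DNA whose fragments give mostly single positives, though a long one might still pass for a cell. I would expect to report too few cells and too much free DNA. I can't say how large the error would be after a minute, but adding cells last and hurrying only shortens the exposure.

So I'll assemble on the chip, with the cells confined before any reagent reaches them. First I'll draw in 2.5 µL of suspension in fresh Graver-Wade, partly filling the wells. Next comes 8 µL of cell-free PCR mix containing 5 µL of 2x master mix. Then I'll seal at once with oil and cycle, starting with 10 minutes at 95°C.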